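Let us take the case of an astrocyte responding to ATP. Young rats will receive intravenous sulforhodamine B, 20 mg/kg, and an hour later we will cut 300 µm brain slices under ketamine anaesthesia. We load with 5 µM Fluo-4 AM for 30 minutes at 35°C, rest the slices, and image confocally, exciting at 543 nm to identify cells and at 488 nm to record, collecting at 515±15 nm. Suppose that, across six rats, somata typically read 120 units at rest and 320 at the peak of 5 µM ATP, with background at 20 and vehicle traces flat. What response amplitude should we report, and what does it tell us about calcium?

Subtracting background gives you a resting signal of 100 units and a peak of 300, so the rise is twice the baseline. The main question is whether the sulforhodamine could have distorted that.

Optically, it could add to the resting signal or absorb some Fluo-4 emission. However, sulforhodamine B emits mainly around 580 nm and contributes very little at 500 to 530 nm. Leakage would have to supply 20 of your 100 resting units to move the true amplitude from 2.0 to 2.5, which is unlikely with this filter. Constant fractional absorption would cancel in the ratio.

Biologically, sulforhodamines can alter neuronal excitability at high exposures, so an effect on signalling is conceivable. Here the dye arrives through the circulation, free dye washes out during slicing and incubation, and ATP acts directly on astrocytic receptors. The dye is not a calcium chelator, and your responses are robust, so substantial suppression is unlikely.

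The limit on interpretation is Fluo-4 itself. Its response flattens as calcium passes its dissociation constant, roughly 350 nM in solution and often higher in cells, and the ratio also depends on resting calcium. Threefold fluorescence therefore does not mean threefold calcium.

Report a peak ΔF/F₀ of 2.0, or 200%, equivalent to F/F₀ of 3.0, with variation across the six rats. With flat vehicle traces, this shows a clear ATP-evoked rise in somatic cytosolic calcium in the labelled astrocytes, most likely through P2Y receptors and release from stores. An absolute concentration would require calibration.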